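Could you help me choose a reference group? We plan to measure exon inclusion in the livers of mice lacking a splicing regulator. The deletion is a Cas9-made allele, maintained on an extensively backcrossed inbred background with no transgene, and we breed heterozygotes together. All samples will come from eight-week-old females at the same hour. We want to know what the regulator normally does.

Daily rhythms in liver RNA would be most people's concern, but your fixed collection time handles those.

With Cas9 knockouts, I also ask whether making the control has partly reproduced the treatment, which would shrink the contrast. Crushing fresh rock, for example, probably makes it yield extractable material as though already weathered. In cultured cells, selected Cas9-only clones can end up with much less regulator than their parents, potentially hiding targets.

This needs a control that has undergone the manipulation. Your crosses provide animals with two normal alleles that have never experienced Cas9, drug selection or cloning, so they are themselves the untouched baseline. Use wild-type littermates from several litters, process them alongside the knockouts, and compare inclusion fractions directly.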